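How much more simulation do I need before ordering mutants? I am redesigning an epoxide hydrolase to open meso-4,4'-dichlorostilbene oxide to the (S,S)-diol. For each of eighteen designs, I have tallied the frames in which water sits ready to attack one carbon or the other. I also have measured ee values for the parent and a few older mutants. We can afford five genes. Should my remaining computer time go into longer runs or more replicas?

**Best answer:** Spend it on transition states. With aryl groups on the reacting carbons, even converged tallies can perform at chance, apparently because the decisive crowding and conjugation emerge closer in than simulated water gets. Cut a 300–350 atom active-site cluster for each design and optimize both competing transition states with dispersion-corrected DFT. Take ΔΔE as the unwanted one's energy minus the wanted one's, giving ee ≈ tanh(ΔΔE/2RT). Order designs with large positive gaps and reasonable barriers. This approach is only lightly tested, so first reproduce known mutants of both preferences.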